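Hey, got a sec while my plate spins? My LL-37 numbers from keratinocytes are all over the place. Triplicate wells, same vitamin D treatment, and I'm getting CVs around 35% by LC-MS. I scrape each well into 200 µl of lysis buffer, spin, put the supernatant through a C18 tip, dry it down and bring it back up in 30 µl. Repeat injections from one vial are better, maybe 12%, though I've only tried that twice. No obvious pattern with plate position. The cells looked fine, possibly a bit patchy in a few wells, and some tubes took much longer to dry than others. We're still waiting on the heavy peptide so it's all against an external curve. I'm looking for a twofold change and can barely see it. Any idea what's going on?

My bet is variable loss during the tip and drying steps, because LL-37 is very sticky and nothing corrects for recovery. Uneven cell numbers come next, while 12% injection scatter explains little.

- Pool some lysate before spinning and process six aliquots. A CV near 35% implicates the prep, while one near 15% points to the wells or scraping.
- For the prep, use low-binding tubes, stop short of dryness and redissolve in about 25% acetonitrile with 1% formic acid, checking peak shape. Whole lysate can overload a tip, so load less or use a cartridge. If scatter persists, re-extract and assay the pellet, since LL-37 may bind cell debris and spin down with it.
- For the wells, seed evenly and normalize to total protein.

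Until the heavy peptide arrives, spike a similar peptide, such as mouse CRAMP, into the lysis buffer and use six wells per condition. Save the medium too, since LL-37 is secreted.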